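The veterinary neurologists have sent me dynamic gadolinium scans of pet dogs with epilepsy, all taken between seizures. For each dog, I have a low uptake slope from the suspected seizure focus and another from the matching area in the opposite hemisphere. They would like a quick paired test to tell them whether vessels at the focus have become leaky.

A quick test could mistake extra vessel wall for a damaged barrier, since Patlak slopes reflect surface as well as permeability. I will also extract the intercept, plasma volume (vp), then fit `slope ~ side` and `slope ~ side + vp`, with sides paired within dogs. The neurologists will get both contrasts and each side's vp.

Reports conflict on whether vp rises or falls in and around human white matter lesions, so I must check its direction here. Nor does volume equal surface. Fewer, dilated vessels carry more blood per unit wall, so losing the difference after adjustment would not exclude leakiness.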